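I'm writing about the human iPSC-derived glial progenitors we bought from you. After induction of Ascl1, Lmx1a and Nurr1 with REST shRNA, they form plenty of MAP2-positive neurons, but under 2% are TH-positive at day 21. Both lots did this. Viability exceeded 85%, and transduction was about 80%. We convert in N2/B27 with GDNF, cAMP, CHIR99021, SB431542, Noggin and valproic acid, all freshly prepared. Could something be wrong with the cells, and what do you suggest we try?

The cells are unlikely to be faulty. Good viability, efficient transduction and plentiful MAP2-positive neurons show that both lots can convert. The weak step is dopaminergic specification, which more likely reflects the conversion medium, although the donor line can contribute.

We would consider these causes, in order:

- The small molecules are probably holding TH back. They help fibroblasts convert, but in glial progenitors this kind of cocktail, especially CHIR99021, can lower TH yield while neurons still form normally. Leave out CHIR99021, SB431542, Noggin and valproic acid altogether, since even brief early exposure can reduce yield. From day 3, use Neurobasal with B27, 10 to 20 ng/ml GDNF and 0.5 mM dibutyryl cAMP, adding 20 ng/ml BDNF and 200 µM ascorbic acid. Your N2/B27 base may also work once the compounds are gone.
- The three factors may be insufficient in this line. If changing medium fails, try adding Foxa2, which cooperates with Nurr1 to activate dopaminergic genes. Keep the total viral dose constant to avoid extra toxicity.
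- Too few cells may express every factor. At 80% per vector, three independent vectors reach only about half the cells, and fewer once the shRNA and any separate transactivator are counted. Co-stain for Nurr1 and Lmx1a, and if overlap is poor, retitre or use a polycistronic vector.

First, check your TH antibody on known dopaminergic neurons or midbrain sections, if you haven't already. The best medium may vary by line, so use one vial to compare your base with Neurobasal/B27, each with all four compounds, without CHIR99021 and with none. Run triplicate wells with identical supplements, and if you induce with doxycycline, replenish it at 2 µg/ml every two days. At day 21, count TH per MAP2-positive neuron and per cell plated, so that cell loss isn't mistaken for improvement. Confirm the best condition with VMAT2 or DAT. Stain for Ki67 and GFAP too, as more unconverted glia keep dividing in the simpler medium.

If none of these helps, try adding Lmx1b and Otx2, or testing a second donor line. Please also send us the lot numbers, passage numbers and images, ideally with CD140a staining of unconverted cells. A low CD140a-positive fraction would be a reason for us to investigate the lots.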